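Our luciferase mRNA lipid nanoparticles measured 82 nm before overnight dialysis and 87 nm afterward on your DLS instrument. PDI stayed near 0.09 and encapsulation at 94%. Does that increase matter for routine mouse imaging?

No, going from 82 to 87 nm won't matter for routine imaging. LNPs commonly grow a few nanometers during dialysis as ethanol leaves and the pH rises, and a PDI of 0.09 with 94% encapsulation indicates a uniform, intact preparation.

Go ahead, dosing by the encapsulated RNA concentration measured after dialysis, since the volume can change. A typical starting point is 1 to 5 micrograms per mouse, with imaging at about six hours, 10 to 15 minutes after 150 mg/kg intraperitoneal D-luciferin. Keep the particles at 4 °C for use within a few days, and don't freeze them without a cryoprotectant such as sucrose.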